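A procedure meant to reach every cell usually leaves some out, and treating those as reached distorts the answer. Two examples from my reading show this, with different mechanisms or none known.

Small tracer injections miss the earliest-born of the mouse cortical neurons that project to lower brain regions. Assigning all unlabelled cells to another class can then reverse the apparent birth order.

Cultured cells given three or more premixed plasmids often express only some, and nobody knows why. Trusting one marker overcounts complete cells and understates what each produces.

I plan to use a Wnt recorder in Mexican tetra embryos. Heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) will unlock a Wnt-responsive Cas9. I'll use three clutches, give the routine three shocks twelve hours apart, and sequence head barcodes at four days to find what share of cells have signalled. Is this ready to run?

I am assuming that a few brief treatments arm every cell. Any they skip will stay blank regardless of experience. Like untraced neurons, my locked cells would land in the wrong class, and like incomplete transfectants, they would depress the average. I would underrate Wnt.

So I need a pilot. In a zebrafish Notch recorder, three spaced shocks barely exceed one, at about 20% editing, while an early shock plus sixteen pulses gives about 80%, with larger deletions and no detectable extra mortality. That evidence is slim and may not transfer. I'll shock early, then cycle single embryos in PCR tubes holding 100 µl of 10 µM 4-OHT. Starting from zebrafish's 25 minutes at 37°C and 45 at 28.5°C, I'll adjust to tetra tolerance and compare editing and survival with three-shock siblings.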